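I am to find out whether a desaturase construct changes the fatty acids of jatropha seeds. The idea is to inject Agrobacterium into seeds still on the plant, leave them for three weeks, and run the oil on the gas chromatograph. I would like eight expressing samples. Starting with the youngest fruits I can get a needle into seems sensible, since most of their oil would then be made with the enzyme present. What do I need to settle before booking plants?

Seed age comes first, because it could cost me the whole harvest. In castor IN15, grown at 26°C and injected with AGL1, nearly all seeds treated 20–30 days after pollination abort within 20 days. About 40 days is the working compromise there: half or slightly more are lost, but oil synthesis has not yet slowed as it has by 50. Jatropha may differ, so I need to check its stages and survival.

I will tag flowers at pollination, open some fruits to see when oil accumulates, and inject small batches at an early and a middle stage, leaving others untouched. I must follow them for 20 days. About half of the youngest castor seeds are still alive on day five, so a quick look could fool me.

The castor recipe is a workable starting point. I will grow the bacteria to an optical density of 0.2, pellet them, and resuspend them in an equal volume of MS medium with 30 g/L sucrose and 100 µM acetosyringone. A 0.33 mm needle goes through the fruit wall into the endosperm, a second hole in the seed releases pressure, and 300 µL goes in, provided these seeds can take it.

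The number to inject is the number needed divided by the product of the survival and expression fractions. Assuming 0.4 and 0.6 until I have my own figures, eight final samples require 34 fruits per construct, with more for earlier harvests.

One harvest is also too few. With the elongase LfKCS under the glycinin promoter in castor, a severalfold rise in a trace fatty acid at five days can vanish by 20. My desaturase may behave differently, but I could miss its activity or mistake a brief change for a lasting one. I will sample at 5, 10 and 20 days, confirm expression, and compare fatty acids and abortion with empty-vector fruits injected and harvested at the same ages.

I will book the survival check first and let it set the injection age.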